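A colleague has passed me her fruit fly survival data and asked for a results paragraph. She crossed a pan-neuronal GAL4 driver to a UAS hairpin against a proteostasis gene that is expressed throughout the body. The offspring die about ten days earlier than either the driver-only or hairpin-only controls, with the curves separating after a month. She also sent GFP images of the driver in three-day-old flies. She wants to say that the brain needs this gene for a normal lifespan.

Her images describe three-day-old flies, but the hairpin had weeks to act. Promoter specificity can shift with age. In worms, the supposedly neuronal rab-3 promoter can become active in the intestine from about adult day 5. That rests on few lines and doesn't establish anything about her driver, but it tells me what to check. Neither parental control would reveal a shift, since both lack the complete knockdown system.

Most importantly, I'll ask for target mRNA or protein measurements in brain, gut, fat body and muscle at young, middle and late ages, against both controls. I also want driver reporter images at those ages, with age-matched nontransgenic flies for background. Images alone could miss weak but effective expression.

If another tissue shows silencing, we'll knock the gene down there directly. Similar early death would mean that tissue could explain the result, with neurons still possible contributors. Normal survival despite confirmed knockdown would favor neurons.

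Today's draft will say that the gene is required in driver-expressing cells, whose identity in old flies remains unverified.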